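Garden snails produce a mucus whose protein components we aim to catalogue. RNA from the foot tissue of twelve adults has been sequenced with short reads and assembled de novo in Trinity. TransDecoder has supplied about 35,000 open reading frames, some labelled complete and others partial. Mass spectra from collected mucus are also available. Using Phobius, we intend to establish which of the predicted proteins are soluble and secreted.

**Rationale.** No sequence will be excluded on its first Phobius result. TransDecoder may select a methionine upstream of the true start, or translate from the transcript edge when no in-frame stop intervenes. The surplus residues displace a signal peptide inward, where Phobius can call it a transmembrane helix. Immediate filtering would thus lose real mucus proteins. A "complete" label does not exclude this error, and a 5′-partial ORF may hold an entire protein.

**Procedure.**

1. We will run Phobius on all ORFs, including the 5′-partial ones, and save the signal peptide positives.
2. Among the negatives, we will select those with a helix beginning within about 70 residues of the N-terminus.
3. We will search upstream from that helix for the closest methionine, delete everything before it and log the edit. Sequences with no such methionine will be marked unresolved.
4. We will run Phobius on the shortened sequences, accepting a new start only where a signal peptide appears.
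5. We will flag these rescues and pool them with the original positives. Only then will proteins with remaining helices be removed.

**Validation.** This correction rests on limited practical experience, its error rates are unknown, and the 70-residue window is untested. We will plot the fraction rescued against original helix position and widen the window if rescues are still common at its boundary.

Because a shortened membrane anchor can imitate a signal peptide, we will check that homologs begin near each new start and that the deleted segment is not conserved. Rescues lacking homologs will be treated as tentative. A second predictor will check cleavage sites. The mucus spectra will be searched against the untrimmed sequences, and peptides from a deleted segment will count against that edit.

**Reporting.** We will estimate the loss from single-pass filtering as rescued / (rescued + first-pass positives). Signal peptides absent from the assembly, and proteins secreted without one, will remain undetected.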